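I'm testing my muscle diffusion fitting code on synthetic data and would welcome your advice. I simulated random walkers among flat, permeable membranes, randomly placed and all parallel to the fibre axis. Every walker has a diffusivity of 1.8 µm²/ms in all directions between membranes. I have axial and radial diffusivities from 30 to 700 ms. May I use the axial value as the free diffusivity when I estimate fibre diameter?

Fixing free diffusivity D0 to the axial value is the usual shortcut, and its weakness in real muscle is that it probably sets D0 about a tenth too high, which shrinks fitted diameters. Your walkers, however, share one isotropic diffusivity and meet no barriers along the axis. Their axial diffusivity therefore equals D0, apart from sampling noise, and needs no correction. Go ahead and fix D0 to it, fit membrane time scale τ and density ζ to the radial curve, and calculate diameter as 2√(D0·τ)/ζ.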